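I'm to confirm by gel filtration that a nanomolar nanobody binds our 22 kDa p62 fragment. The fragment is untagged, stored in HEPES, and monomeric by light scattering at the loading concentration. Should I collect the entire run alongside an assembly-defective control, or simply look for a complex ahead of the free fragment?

I'd be reading binding from size, which assumes that a binder only adds mass. If it also separates subunits, the product can be smaller than the starting material. One UBA nanobody does this to full-length p62, for unknown reasons: despite an intact PB1 polymerization domain, the protein elutes later, near a PB1 mutant.

That reversal needs an oligomer to break, however, and my fragment is already a single chain. Binding can only add about 13 kDa. I'll take the simpler route, running fragment alone, nanobody alone, and fragment with a modest excess of nanobody. Then I'll check the earlier peak on a gel for both proteins.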